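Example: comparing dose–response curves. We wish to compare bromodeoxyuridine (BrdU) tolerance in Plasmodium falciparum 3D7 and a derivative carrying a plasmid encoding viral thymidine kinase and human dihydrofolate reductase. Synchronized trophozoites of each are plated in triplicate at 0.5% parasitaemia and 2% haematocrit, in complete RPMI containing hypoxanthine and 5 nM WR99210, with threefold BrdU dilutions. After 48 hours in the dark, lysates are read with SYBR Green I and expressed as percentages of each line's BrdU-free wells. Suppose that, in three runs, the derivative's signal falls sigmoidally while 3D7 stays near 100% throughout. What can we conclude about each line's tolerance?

Let's write down what each line meets in the well before we look at the curves. Both get 5 nM WR99210, which inhibits the parasite's dihydrofolate reductase. The derivative has the human enzyme to bypass that block, but 3D7 does not, and it is normally inhibited at subnanomolar concentrations. We are therefore well above the dose needed to stop it. Its trophozoites will fail to complete DNA replication and produce new rings, whatever the BrdU concentration.

Now we follow that through the arithmetic. SYBR Green still gives a signal from the starting parasites' DNA and the background of the lysate. We divide that small signal by the same small signal in the BrdU-free wells and get 100% at every dose. A line that never grew looks perfectly tolerant, and it will do so in all three runs. We do expect real tolerance in 3D7, because it lacks thymidine kinase, which makes this artefact easy to accept.

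Could WR99210 also distort the derivative's curve? If it restricted thymidylate synthesis, BrdU would face less competition for incorporation and look more potent. Human dihydrofolate reductase should largely maintain that supply at 5 nM, so we expect a modest shift at most. That would affect the exact IC50 without explaining away the sigmoidal fall.

So we can conclude that BrdU inhibits the derivative under these conditions, but we have learned nothing about 3D7's tolerance and cannot yet attribute a difference to thymidine kinase. We should check the raw fluorescence, expecting BrdU-free 3D7 to sit near its starting value. Then we wash out WR99210 and repeat with both lines in medium without it, since one cycle off selection should cost little plasmid. With time-zero, uninfected-cell and fully killed controls confirming that both lines grow, a flat 3D7 curve would demonstrate tolerance over the range tested.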